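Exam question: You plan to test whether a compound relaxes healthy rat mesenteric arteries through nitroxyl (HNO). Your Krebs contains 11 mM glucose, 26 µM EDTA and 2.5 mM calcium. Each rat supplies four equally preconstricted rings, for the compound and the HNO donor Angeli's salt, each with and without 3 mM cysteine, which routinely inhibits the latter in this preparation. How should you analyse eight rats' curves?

Model answer: Unequal starting tone could distort potency, but preconstriction is matched.

The inference depends on a scavenger, and scavengers can miss a target that the medium converts into another active substance. Without a chelator, cysteine can leave even Angeli's salt uninhibited in these arteries, probably because copper oxidises HNO to nitric oxide. This buffer, however, contains EDTA, and the known donor is inhibited in it, so the ordinary paired analysis applies.

For each rat, subtract pEC50 with cysteine from control pEC50, and calculate the change in maximal relaxation. Report both means with confidence intervals, taking n as eight. Either a rightward shift or a lower maximum is inhibition. Inhibition of both agents supports HNO involvement without proving it, while inhibition of Angeli's salt alone argues against extracellular HNO.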